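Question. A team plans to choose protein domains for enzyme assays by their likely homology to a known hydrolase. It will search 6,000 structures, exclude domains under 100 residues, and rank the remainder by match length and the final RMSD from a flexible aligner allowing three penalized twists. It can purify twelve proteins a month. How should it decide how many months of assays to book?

Model answer. The booking depends on the number of credible hits, and these are being scored after each has been reshaped to fit the reference. Any adjustment that forgives distortion in true matches is also available to false ones, and it can erase the very differences that tell them apart.

Unrelated domains contain similar short stretches of backbone. Twisting brings these into register and greatly lowers the RMSD, even when twists are few and penalized. Decoys will therefore mingle with homologs in the ranking, and a list long enough to capture most homologs will commit bench time to needless purifications.

The team should rescore before booking. It should retain the flexible residue matches, discard the fragment transformations, and calculate RMSD from one rigid superposition of the original Cα coordinates, rejecting no outliers. With N matched residues, it can use s = RMSD − mN, choosing m and a threshold on labelled pairs to reject the most decoys while keeping, say, 90% of homologs. Candidates with apparent large hinge motions need inspection. The number of months is then the count passing on the rigid score, divided by twelve and rounded up.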